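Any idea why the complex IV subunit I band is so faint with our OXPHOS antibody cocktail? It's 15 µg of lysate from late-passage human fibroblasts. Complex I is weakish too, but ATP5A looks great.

My best bet is that the samples were heated too much. Complex IV subunit I (MTCO1) is very hydrophobic and aggregates when heated in SDS, sometimes even at 65 °C, whereas ATP5A tolerates it well. If you already avoid heating, a real loss becomes more likely, especially with complex I down too.

1. Rule out heating first. Take lysate that has never been heated and incubate it in reducing sample buffer at room temperature for 15 to 30 minutes. Already boiled samples rarely recover.

2. The cells may really have less of both complexes. Reduced mtDNA or mitochondrial translation lowers MTCO1 and destabilizes NDUFB8, the usual complex I marker, while ATP5A persists. Late passage doesn't always cause this, so compare with early-passage cells harvested at similar confluence.

3. You may be short of signal. Fibroblasts have modest mitochondrial content, and ATP5A tends to dominate the cocktail. Load 30 to 40 µg and take both short and long exposures, or use 10 µg of a crude mitochondrial fraction.

4. Extraction or transfer may be poor. Lyse in RIPA or about 1% dodecyl maltoside for 30 minutes on ice, since lysing directly in strong SDS may also promote aggregation. Then wet transfer to 0.2 µm PVDF, which also helps retain the small complex I subunit.

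One gel should separate most of these. Run early- and late-passage lysates at 30 µg, each treated at both room temperature and 95 °C, alongside the control mitochondria if your cocktail came with them. Recovery at room temperature points to heating, while a deficit confined to the older cells under gentle conditions suggests biology. If even the unheated control is faint, suspect transfer or the antibody. Look for MTCO1 around 35 to 40 kDa, well below its predicted 57 kDa.

If it stays faint everywhere, try a standalone MTCO1 or MTCO2 antibody. If the loss looks real, normalize to total protein, check mitochondrial content with citrate synthase or VDAC, and measure mtDNA copy number by qPCR.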